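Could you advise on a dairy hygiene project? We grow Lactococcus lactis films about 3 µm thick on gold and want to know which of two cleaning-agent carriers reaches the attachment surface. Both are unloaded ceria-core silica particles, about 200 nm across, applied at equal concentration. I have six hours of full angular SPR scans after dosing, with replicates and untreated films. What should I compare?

Compare reflectivity at the dip minimum, R, which rises as particles scatter light near the gold. Fit the dips without rescaling, calculate R(t) − R(dosing), and subtract the untreated change. Favour the carrier with the faster, larger sustained rise beyond replicate variation.

The angle can drop for roughly eight hours as films loosen, whether carriers penetrate or not, and the waveguide feature can be faint and vanish. Evidence comes from just one species, and restructuring also raises R, so check depth in your films by confocal microscopy.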